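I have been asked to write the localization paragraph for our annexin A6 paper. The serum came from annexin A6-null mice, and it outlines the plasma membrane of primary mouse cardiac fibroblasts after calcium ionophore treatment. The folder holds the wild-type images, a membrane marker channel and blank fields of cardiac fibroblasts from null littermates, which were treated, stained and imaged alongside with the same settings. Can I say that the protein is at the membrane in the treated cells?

Serum from a knockout animal can still bind paralogs, and where the target is scarce, another annexin could produce a convincing membrane outline. That would worry me if I had only wild-type images. However, a paralog's signal would persist in the matched null fibroblasts, and those are blank. The staining therefore depends on annexin A6 in these exact cells under these conditions. I will assess overlap with the marker as usual, report that annexin A6 is at the plasma membrane after treatment, and show the null panel beside the wild type.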